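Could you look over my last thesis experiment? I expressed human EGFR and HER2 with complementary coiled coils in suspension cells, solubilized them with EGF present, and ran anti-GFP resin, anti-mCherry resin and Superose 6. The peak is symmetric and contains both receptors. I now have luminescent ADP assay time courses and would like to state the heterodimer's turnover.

Measure composition first, because that peak could still be roughly half EGFR homodimer. Calibrate your two fluorescence signals to obtain the EGFR:HER2 molar ratio, R. If only these dimers are present, the heterodimer fraction is f = 2/(R + 1). Assay EGFR homodimers identically and, assuming independent contributions, calculate k_hetero = [k_observed − (1 − f) × k_homo]/f from per-dimer rates. For comparison, replace EGFR's dimerization arm (precursor residues 266–281) with a flexible linker, which disrupts self-pairing but retains HER2 binding and phosphorylation. That variant is unproven for purified kinetics, so determine its R too.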